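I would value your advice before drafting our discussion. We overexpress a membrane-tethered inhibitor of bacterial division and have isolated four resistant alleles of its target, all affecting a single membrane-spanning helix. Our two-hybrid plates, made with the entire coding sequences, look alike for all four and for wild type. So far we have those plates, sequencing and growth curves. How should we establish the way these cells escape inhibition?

Find out first whether the inhibitor still arrives at the septum. Such substitutions can abolish recruitment without visibly changing full-length two-hybrid colour. Evidence on how often this happens is thin, so look directly.

1. Install each allele at the native locus and score the share of independently marked rings that contain fluorescent inhibitor. Check that the fusion is intact and similarly abundant. This is your most informative experiment.

2. Use truncations and domain swaps to seek a stable segment that localizes alone. It need not inhibit division.

3. If you find one, repeat your plates with it, beside the entire inhibitor. Confirm differences by replicated co-immunoprecipitation in your organism, normalized to wild type.

4. Verify that localization requires the target but survives depletion of another complex member, and that inhibitor interface substitutions remove both localization and inhibition.

5. Measure cell lengths without inhibitor.

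Write that recruitment is impaired if localization disappears, segment binding falls and length is normal. If the inhibitor still arrives or cells are short, explore activation or tolerance.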